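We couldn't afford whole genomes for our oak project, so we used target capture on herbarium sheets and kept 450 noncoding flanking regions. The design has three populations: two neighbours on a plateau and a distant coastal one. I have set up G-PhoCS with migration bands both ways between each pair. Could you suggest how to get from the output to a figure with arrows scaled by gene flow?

Launch three or more chains with different seeds, and draw nothing until you have compared them. Capture data feed the same model as whole genomes, so the same caution applies. Beyond about one migrant per generation, an arrow can change width or flip between runs, probably because the populations are almost freely interbreeding. A tidy trace does not rule this out.

For every band in every chain, calculate Nm = M × θ / 4, using the scaled migration rate and the recipient's θ.

Then judge each pair. If both rates stay below about 1 and the chains agree, draw arrows with credible intervals. If either is higher, draw a plain line marked "high gene flow, magnitude and direction unresolved", and see whether FST is correspondingly low. List all runs without pooling conflicting ones.

Add arrowheads to that line only if chains agree and replicated analyses of simulated data, matching your sizes, split times and sampling, distinguish one-way from equal exchange. The cutoff has had little testing across designs, so simulate Nm from 0.01 to 10.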